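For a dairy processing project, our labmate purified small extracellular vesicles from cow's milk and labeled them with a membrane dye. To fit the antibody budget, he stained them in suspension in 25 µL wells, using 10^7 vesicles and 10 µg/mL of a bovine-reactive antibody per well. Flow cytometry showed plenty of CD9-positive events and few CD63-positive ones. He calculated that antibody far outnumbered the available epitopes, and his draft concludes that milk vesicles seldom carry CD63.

The conclusion is premature, because calculated excess does not prove complete labeling. A 25 µL reaction can give only about a quarter of the CD63 positivity seen in 100 µL, while CD9 holds steady. Simply doubling the antibody may leave the shortfall in place.

He should first restain the same preparation in 100 µL, keeping 10^7 vesicles and 10 µg/mL, beside his original condition. Both should mix for 45 minutes at room temperature in the dark before 300 kDa filtration. For each marker, he should then cross both volumes with 2.5–20 µg/mL antibody and 2.5 × 10^6 to 10^7 vesicles, gating on isotypes at each concentration. The condition to keep is the cheapest one whose percentage positive does not rise with more volume, more antibody or fewer vesicles. Brightness is an unreliable guide.

The evidence for this effect comes from melanoma vesicles, so only his own check will tell whether milk behaves similarly. If positivity still rises at the edge of his range, he should report it as a lower bound.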